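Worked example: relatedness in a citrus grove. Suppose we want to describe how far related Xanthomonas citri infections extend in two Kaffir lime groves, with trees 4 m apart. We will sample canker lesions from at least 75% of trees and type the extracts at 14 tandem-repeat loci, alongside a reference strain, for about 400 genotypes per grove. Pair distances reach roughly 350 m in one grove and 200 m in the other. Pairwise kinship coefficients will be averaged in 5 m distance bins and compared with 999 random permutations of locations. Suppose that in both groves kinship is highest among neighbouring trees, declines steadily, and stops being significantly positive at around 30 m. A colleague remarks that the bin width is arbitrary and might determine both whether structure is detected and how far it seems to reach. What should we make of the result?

Let's follow a bacterium out of a wet lesion. Splash usually drops it on the same tree or a neighbour, and wind occasionally carries it farther. It founds a lesion with nearly its parent's repeat profile, which sampling and extraction preserve. We therefore expect kinship to fade with distance.

Could our bins manufacture that? The permutations use the same bins, so binning cannot systematically create a decline. Very wide bins could hide one, and very narrow bins could hold too few pairs. Ours roughly match the tree spacing, put six classes within 30 m, and draw on about 80,000 pairs per grove. Reasonable alternatives might move the endpoint by a bin or so, but would leave the pattern.

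We should also ask what the endpoint means. Kinship is measured against the grove average, and significance depends on pair numbers, so the cutoff partly reflects sampling. Still, agreement between groves of different extent suggests that this is not dominating.

We can accept real local structure, with excess relatedness detectable to roughly 30 m, or seven to eight trees, in both groves. That fits mostly short-range spread over successive generations, without setting a maximum dispersal distance.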